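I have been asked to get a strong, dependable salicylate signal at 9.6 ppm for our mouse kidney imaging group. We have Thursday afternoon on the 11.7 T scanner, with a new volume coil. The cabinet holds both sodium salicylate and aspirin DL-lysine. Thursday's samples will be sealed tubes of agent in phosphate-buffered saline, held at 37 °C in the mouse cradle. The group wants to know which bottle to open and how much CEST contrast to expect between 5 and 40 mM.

My first thought is sodium salicylate, since it already carries the exchangeable phenolic proton that gives the signal. Is there any reason to choose otherwise?

There would be after intravenous injection into a mouse. Blood and liver esterases convert aspirin to salicylate within minutes, and aspirin DL-lysine can then give more kidney contrast than salicylate itself, apparently through better delivery. That requires both fast conversion and a journey to the tissue.

These samples are tubes of buffer. They contain no esterase, and I set the concentration with a pipette. Aspirin would give only a small, drifting signal as it slowly hydrolyzed. Sodium salicylate is the right bottle, and I will run an ordinary calibration.

1. I will prepare 5, 10, 20 and 40 mM sodium salicylate, plus a buffer blank, making each in triplicate to reveal preparation errors.
2. I will adjust every solution to pH 7.4 and let the tubes settle at 37 °C, because proton exchange depends on pH and temperature.
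3. After shimming, I will collect a B0 map and an unsaturated reference image, M0. If any tube is appreciably off resonance, I will reshim or sample neighboring offsets for correction.
4. I will acquire saturated images, Mz, at ±9.6 ppm, using 6 µT for 3 seconds and a 10-second repetition time.
5. In a region clear of each tube's wall, I will calculate ST = 1 − Mz(+9.6 ppm)/M0 and subtract the mean ST of the blanks.
6. I will plot that difference against concentration, fitting a line only over the range where it stays straight.
7. I will repeat the first scan at the end to check for drift.

Nothing is accumulating or clearing, so I do not need an hour-long time course. I will report the curve with its pH, temperature, field and saturation settings.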